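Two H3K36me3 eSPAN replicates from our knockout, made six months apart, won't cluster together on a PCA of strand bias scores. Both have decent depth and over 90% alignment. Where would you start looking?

I'd start by overlaying the two average strand bias profiles around the same strong origins, alongside their BrdU controls. Bias in individual bins is small and noisy, so PCA can separate good replicates. Mirror images suggest a strand swap, while different amplitudes suggest labelling or background differences.

Then work through these causes, likeliest first.

1. The PCA may be dominated by noise. Alignment rate says little about complexity, so count unique fragments and downsample to match. Keep well-covered origins and calculate one leading versus lagging score per origin, over roughly 10 to 20 kb each side in yeast or 100 kb in mammals. If the profiles agree and the separation disappears, your replicates are fine.

2. Labelling or immunoprecipitation may have drifted. Compare BrdU enrichment at early origins and H3K36me3 enrichment over expressed gene bodies to see which step changed. Unlabelled DNA carryover dilutes bias, and longer pulses allow new histones to acquire the mark. Check antibody lots, pulse timing, denaturation and fragment sizes, and repeat the weaker preparation if enrichment is poor.

3. Processing or strand convention may differ. Rerun both from FASTQ with one pipeline, genome build and origin list, subtracting each sample's own BrdU control bias. A clear negative correlation suggests reversed orientation, since a different kit or adapter can change which strand is read. Confirm that from the library design and a sample of known bias prepared the same way before flipping anything.

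4. The cells may have changed. Verify the knockout in both sets of reads, compare copy number using the controls, and check passage number, mycoplasma status and S phase fraction. Thaw an early vial if these differ.

If you have wild-type samples from both dates, add them to the PCA. Separation by date in both genotypes indicates a batch effect, and the data remain usable if the knockout versus wild-type difference agrees within each batch. Otherwise, make a third replicate alongside wild type with shared reagents, since two discordant samples cannot tell you which is right.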